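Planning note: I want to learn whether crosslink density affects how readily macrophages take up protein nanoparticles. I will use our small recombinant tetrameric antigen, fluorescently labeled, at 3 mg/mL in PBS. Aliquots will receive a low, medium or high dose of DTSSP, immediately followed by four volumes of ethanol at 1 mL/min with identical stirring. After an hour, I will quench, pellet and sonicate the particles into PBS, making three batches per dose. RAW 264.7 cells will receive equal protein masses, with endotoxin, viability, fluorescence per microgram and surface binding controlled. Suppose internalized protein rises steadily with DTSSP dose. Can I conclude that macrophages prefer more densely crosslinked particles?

Let's start with what the ethanol does. It drives the soluble tetramers into aggregates, while DTSSP links neighboring proteins so that those aggregates can survive a return to water. At every dose we may get a good pellet, because ethanol alone can precipitate the protein. Different yields are not themselves a problem, since we give the cells equal masses.

Then we sonicate that pellet into PBS, removing the solvent conditions that held it together. Heavily crosslinked particles should persist, but lightly crosslinked ones may fragment or redissolve into tetramers and small oligomers. There is no later separation, so all that material stays in the sample and counts toward the protein dose. Dilution into warm culture medium gives it another opportunity to come apart.

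At the cells, equal protein may therefore mean quite different amounts of particles. Macrophages generally take up particulate protein much more efficiently than a small soluble antigen, which enters largely with the fluid. If increasing DTSSP simply preserves more particles, we get a steady rise in uptake even when the cells treat every intact particle identically.

Do our controls catch this? They address endotoxin activation, toxicity, unequal brightness and particles stuck outside the cell, but none tells us what fraction of the dose is particulate. Three batches would reproduce the same effect. Identical stirring and ethanol addition do not ensure equal final sizes either, and light scattering alone could miss dissolved protein because the surviving particles dominate its signal.

So we cannot yet conclude that macrophages prefer denser crosslinking, as there is a serious risk that we are measuring particle survival. We should incubate each preparation in cell-free culture medium for the assay duration, then measure the soluble versus particulate fluorescence and the surviving particles' size. Only if the trend holds among stable preparations matched for particulate dose and size should we attribute it to crosslinking of the particles themselves.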